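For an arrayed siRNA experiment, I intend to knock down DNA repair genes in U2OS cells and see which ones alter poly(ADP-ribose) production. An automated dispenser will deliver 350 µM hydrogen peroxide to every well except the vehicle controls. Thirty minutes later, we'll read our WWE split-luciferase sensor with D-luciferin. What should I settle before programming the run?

Settle the dose, because 350 µM overshoots this sensor's useful range and could mask knockdown effects. Your cells' luminescence rises between about 12.5 and 50 µM, with suppression beyond. Have the dispenser deliver vehicle and eight doubling concentrations, ending at 400 µM, to cells given nontargeting siRNA. Include the matched R163A binding-defective reporter, here and with candidate knockdowns, to check for luminescence shifts independent of poly(ADP-ribose). Calculate fold change over vehicle for each line. Program the run with a concentration where the sensor is still gaining and the mutant is unmoved.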